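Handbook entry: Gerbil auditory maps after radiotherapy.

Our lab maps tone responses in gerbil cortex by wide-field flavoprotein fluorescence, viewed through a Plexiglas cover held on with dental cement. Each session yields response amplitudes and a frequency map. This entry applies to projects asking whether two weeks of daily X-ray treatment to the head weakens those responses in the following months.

A quick before-and-after comparison could report a degraded cover as damaged auditory cortex.

1. Finish all irradiation before attaching covers, because X-rays can spoil the assembly's clarity.
2. Use randomized, unirradiated littermates in place of pretreatment maps. Simply adding shams to a before-and-after design fails, since their covers are never exposed.
3. Operate on and image both groups in parallel, so that animals and covers age equally.
4. Photograph surface vessels at identical settings each session to verify clarity, since support for this precaution is slight and comes from mice.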